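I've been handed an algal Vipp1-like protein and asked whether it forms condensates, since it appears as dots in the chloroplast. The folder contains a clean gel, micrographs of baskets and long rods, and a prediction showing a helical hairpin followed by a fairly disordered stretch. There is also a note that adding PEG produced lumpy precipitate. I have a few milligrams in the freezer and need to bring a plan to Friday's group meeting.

I should dissociate the baskets and rods with urea first, and leave enough urea in the crowded sample to keep them apart. The disordered stretch may be folded up inside those assemblies. If so, the precipitate only tells me that whole assemblies stick together, and more PEG trials on the same stock would repeat that answer.

First I need the urea level, on which everything else depends. I'll go from 0 to 6 M in half-molar steps, using light scattering for size and circular dichroism for structure. I expect to lose some helix as the particles come apart, but the hairpin must survive. I'll take the lowest level that works, since urea also discourages droplets. If the hairpin melts before the rods disappear, I'll drop this approach. It would also be wrong if assembly turns out to drive condensation.

Next comes mixing. With the premix at volume fraction f, my PEG solution needs (target urea − f × premix urea)/(1 − f). Taking 3 M as a placeholder, a 3.5 M premix used at half the volume calls for 2.5 M. So I'll preincubate 70 µM protein in 3.5 M urea, then add an equal volume of 2.5 M urea, 20% PEG 8000 and 200 mM NaCl. Both get 20 mM HEPES at pH 7.6.

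I'll run four protein samples at room temperature: plain buffer, urea only, PEG plus salt, and everything together. I'll read them at 350 nm after five minutes and take DIC images after fifteen. Only the images can tell me whether I have spheres or lumps.

I also want an assembly-defective mutant. If it makes droplets with no urea, I can credit disassembly rather than denaturation. I'd map protein and salt concentrations with it too, since urea probably makes condensation look weaker than it is.

Last, I'll check fusion and photobleaching recovery, because spheres may be partly gelled. On Friday I should make clear that this tests the ability to condense, and that the chloroplast dots remain a separate question.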